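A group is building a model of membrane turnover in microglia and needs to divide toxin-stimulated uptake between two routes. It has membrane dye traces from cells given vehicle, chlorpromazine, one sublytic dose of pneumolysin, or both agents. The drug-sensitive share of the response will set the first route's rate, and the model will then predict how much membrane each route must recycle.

Write the toxin-induced signal as E. A drug blocking fraction b leaves (1 − b)E. Suppose the two agents together also cause injury that contributes signal D, a plausible but unproven mechanism. Then:

Apparent inhibition = 1 − [(1 − b)E + D]/E = b − D/E.

The model would undercount the drug-sensitive route, and single-agent controls cannot reveal D. Therefore, measure propidium iodide-positive cells over total cells in all four groups during uptake. Retest with less toxin, and estimate b only where stimulation remains measurable, permeabilization is below about 5%, and the drug adds none.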